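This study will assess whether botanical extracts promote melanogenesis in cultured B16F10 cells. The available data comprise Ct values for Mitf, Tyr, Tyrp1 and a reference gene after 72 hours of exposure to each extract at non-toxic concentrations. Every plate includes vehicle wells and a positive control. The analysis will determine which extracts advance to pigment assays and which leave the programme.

No extract will be excluded on these data alone. Monocultures lack keratinocyte signals, so potentiators can appear inactive despite a valid positive control. Negatives will be retested with and without the highest αMSH concentration that leaves transcripts, tyrosinase activity and melanin unchanged, provisionally 0.2 nM pending titration. Fold change for the combination will be 2^(−ΔΔCt) relative to that concentration alone. Hormone dependence will be assessed through the extract-by-αMSH interaction in a two-way ANOVA on ΔCt, and dose-dependent hits will advance. Because supporting evidence is limited, we will record how often retesting changes a classification.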